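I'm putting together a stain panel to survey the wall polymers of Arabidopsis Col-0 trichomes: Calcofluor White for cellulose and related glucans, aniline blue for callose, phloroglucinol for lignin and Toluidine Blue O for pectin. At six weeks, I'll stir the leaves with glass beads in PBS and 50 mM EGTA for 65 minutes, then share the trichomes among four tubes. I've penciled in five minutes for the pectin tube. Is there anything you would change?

Give the pectin tube about an hour, and add a fifth tube for Ruthenium Red. Your five minutes would suit vortexed trichomes, but most stirred ones look transparent or weakly colored at that point, so your survey could wrongly list pectin as scarce. After an hour in Toluidine Blue O, either kind looks pinkish purple. Ruthenium Red stains both uniformly, providing separate confirmation of pectin, although it may not reveal whether some has been lost.

Since this timing comes from microscope impressions, it is worth confirming on spare material. Vortex half of that material with beads for 3 × 30 seconds, then stain portions of both halves for 5 and 60 minutes. If vortexing speeds up the color, handling is affecting your readout.

You can return to five minutes if both halves stain that quickly. If neither stains within the hour, verify the dye and examine the fifth tube before entering a negative. If the stirred half colors only late, run the panel with a 60-minute pectin stain.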